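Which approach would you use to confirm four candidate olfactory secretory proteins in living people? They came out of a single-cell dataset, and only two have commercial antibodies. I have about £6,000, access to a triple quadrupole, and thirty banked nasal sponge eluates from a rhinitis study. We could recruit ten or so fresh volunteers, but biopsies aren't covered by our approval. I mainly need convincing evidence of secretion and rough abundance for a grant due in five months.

I'd use targeted MRM on the triple quadrupole, which covers all four without antibodies. Choose two or three unique tryptic peptides per protein in Skyline and order crude heavy-labeled versions now. Allow roughly £3,000 for these and one quantified standard per detected protein.

Develop the method on pooled banked eluates, but don't trust a negative, since they probably missed the olfactory cleft. Even cleft sponges may collect mostly respiratory mucus, so pair head-down lavage with inferior turbinate sponges in ten volunteers. Instill 1 mL of 37°C saline while they kneel, forehead on the floor, and catch the drainage on standing a minute later. Your candidates may behave differently, so compare an opposite-side cleft sponge in the first few. Spin out cells and digest about 20 µg of protein. Include LCN15 for location, albumin for leakage and LDH for cell damage.

Enrichment over turbinate per unit protein in cell-free fluid, with matching retention times and transition ratios, is convincing evidence for a grant. If sensitivity falls short, use the two antibodies for immunoenrichment, or send a pool for nanoflow PRM.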